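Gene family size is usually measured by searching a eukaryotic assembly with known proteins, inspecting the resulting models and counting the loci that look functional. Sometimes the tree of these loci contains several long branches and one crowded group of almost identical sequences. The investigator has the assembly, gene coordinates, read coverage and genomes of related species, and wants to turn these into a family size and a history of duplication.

Consider how a locus enters that count. An annotator recognizes gene structure and homology wherever they occur in a chromosome, including inside integrated viruses. Large DNA viruses can carry host-like genes with introns, intact frames and conserved motifs. Each insertion also yields its own reads, so its depth is normal.

Leaving alleles aside, let the host have H family members, and let a virus carrying k members be present in V complete copies. The annotated count is then

N = H + kV.

Taking N as H adds kV false host genes, and recent insertions make them nearly identical. Inspecting gene quality cannot separate the terms. However, the rest of the virus was copied too, which allows V to be measured independently.

First, shared flanks should continue through neighboring genes. Align them, and compare the loci with known endogenous viruses and repeats.

Second, the sharing should stop at the element's ends. Extend a consensus of genomic BLASTN matches in both directions until it does, ideally with three loci supporting each stretch. Its length, L, may be hundreds of kilobases.

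Third, a viral unit should encode viral machinery. Annotate it, including spliced genes, and seek polymerase, capsid and envelope homologs by protein and profile searches.

Fourth, V copies occupy about VL bases. Map the consensus back with a cutoff drawn from the identity distribution, and sum the nonoverlapping matches, M. Each complete insertion also has two host boundaries, so with J junctions,

V ≈ M/L ≈ J/2.

Fifth, compare kV with the size of the crowded group. Because agreement can be coincidental and insertions can be partial, assign each gene by its coordinates instead of simply subtracting.

Finally, report viral and unresolved copies separately, repeat for every species, and assess the remainder for allelism and duplication. Degraded insertions may escape this procedure, and how commonly kV matters is unknown, so it must be checked in each assembly.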